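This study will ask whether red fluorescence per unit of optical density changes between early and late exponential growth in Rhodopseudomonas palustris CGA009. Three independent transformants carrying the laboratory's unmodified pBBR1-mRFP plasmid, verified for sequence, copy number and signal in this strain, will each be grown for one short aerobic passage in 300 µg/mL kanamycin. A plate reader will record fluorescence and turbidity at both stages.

Selection will remain as proposed. Kanamycin does allow aerobic CGA009 to grow with under one plasmid per chromosome when pBBR1 carries lacZ or when mRFP is carried on RSF1010, and those constructs call for gentamicin. This study uses verified pBBR1-mRFP for a brief aerobic run. For that plasmid, copy number, signal and the share of nonfluorescent cells are alike under the two drugs, so changing the marker would gain nothing.

Medium blanks will be subtracted from both readings, and fluorescence will be divided by optical density. The corresponding value for wild type, grown without antibiotic to the same stage, will then be subtracted to remove autofluorescence. Technical wells will be averaged so that each transformant contributes one value per stage.

The outcome will be the late-to-early ratio for each transformant. We will report all three ratios and their geometric mean, with a confidence interval calculated on the log scale. These values describe the population average, including any dark cells. The experiment will proceed with kanamycin and the existing plasmid.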